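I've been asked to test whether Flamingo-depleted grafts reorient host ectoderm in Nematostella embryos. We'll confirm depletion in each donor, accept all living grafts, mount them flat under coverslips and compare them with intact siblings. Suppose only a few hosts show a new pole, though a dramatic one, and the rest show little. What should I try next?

Most people would blame uneven knockdown, but we're checking every donor. What bothers me is that we change both what the tissue contains and how it sits, and placement can have consequences that get ascribed to content. An extra antibiotic gene cluster in Streptomyces seems to raise yield through dosage, yet simply moving the single copy to that site can do as much, possibly because the location favours expression.

My dramatic embryos could likewise owe their poles to placement, making them false positives. In Clytia, a protruding rosette ringed by elongated cells can act as an aboral pole and turn distant cells without knockdown, probably through strain or altered adhesion. For Nematostella I can only suspect this.

Next, then, I'll make a large set of grafts without knockdown and see whether poles accompany poor integration. I'll stop flattening embryos, reconstruct cortical actin in depth, and classify grafts before seeing polarity. Only flush, undistorted ones will count towards gene function. I'll place them far from the oral end and score each side separately, because Clytia's core polarity knockdowns reverse only aboral neighbours, and nearby Wnt3 masks even that.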